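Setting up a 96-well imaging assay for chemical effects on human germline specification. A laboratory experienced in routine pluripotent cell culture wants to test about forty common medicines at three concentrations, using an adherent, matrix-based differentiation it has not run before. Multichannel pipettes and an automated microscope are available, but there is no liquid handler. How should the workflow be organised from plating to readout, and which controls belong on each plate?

I'd use a basement membrane overlay with low-dose BMP4, and get two or three pilot plates working before screening. Optimise density around 30,000 to 60,000 cells/cm², aiming for reproducible separation of vehicle and inhibited controls.

Plate single cells on coated imaging plates in mTeSR Plus with Y-27632. Next day, add medium containing 2% Geltrex, then give 10 ng/mL BMP4 daily for four days, keeping the overlay for the first two. Start drugs with BMP4, at roughly 1, 10 and 100 times unbound clinical peak concentration, with DMSO constant at 0.1%. Dose by multichannel from chilled deep-well plates. Fix, stain for SOX17, TFAP2C and OCT4 with DAPI, and acquire short z-stacks.

If you prefer induction without added BMP4, a next-day overlay is too late and gives epiblast-like or amniotic cysts. Start daily 4% Geltrex and drugs about 2 hours after seeding, keeping Y-27632 until 24 hours.

Fill the outer wells with PBS. The inner 60 hold 14 drugs at three doses plus 18 controls: eight scattered vehicle wells, four without BMP4 (or overlaid at 24 hours in the BMP4-free version), four with 250 to 500 nM LDN193189 to block induction, one cytotoxic control and one secondary-only well. Three plates then cover the library. Run three independent differentiations with shuffled layouts.

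Report triple-positive number, percentage and total nuclei relative to each plate's vehicle wells, so toxicity isn't mistaken for a specific effect. Confirm hits with full dose curves in a second line, and reserve one matrix lot for the whole study.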